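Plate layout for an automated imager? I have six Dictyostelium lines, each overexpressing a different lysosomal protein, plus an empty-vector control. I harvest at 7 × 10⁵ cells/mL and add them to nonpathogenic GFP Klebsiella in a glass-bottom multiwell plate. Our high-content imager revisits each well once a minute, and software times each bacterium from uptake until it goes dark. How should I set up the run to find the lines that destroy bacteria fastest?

Slow your control first, by growing every line to the same density within 2–5 × 10⁶ cells/mL. At your present density, normal amoebae can finish in 3–5 minutes, only a few of your frames, so better killers have little room to stand out. Using controls alone, pick the lowest density giving median fluorescence survival of 15–20 minutes with normal movement and feeding. Check this yourself, since the effect is known from just one amoeba–bacterium pairing. Match harvests closely, because a denser control creates false hits. Your ranking will apply to dense cultures.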